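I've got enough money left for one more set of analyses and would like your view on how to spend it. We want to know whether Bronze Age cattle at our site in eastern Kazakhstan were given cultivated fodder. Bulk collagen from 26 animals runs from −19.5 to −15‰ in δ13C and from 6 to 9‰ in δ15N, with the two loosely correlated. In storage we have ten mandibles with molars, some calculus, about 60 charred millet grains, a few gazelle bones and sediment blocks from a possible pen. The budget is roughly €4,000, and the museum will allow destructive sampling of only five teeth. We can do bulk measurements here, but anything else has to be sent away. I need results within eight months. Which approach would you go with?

I'd spend most of it on sequential enamel δ13C and δ18O from five molars. Your bulk values already suggest C4 intake, but wild C4 herbs can be higher in δ15N than C3 plants on the same pasture, so grazing could raise both isotopes, just as manured millet could. Season is the better test, because a C4 peak in winter, when δ18O is lowest, points to stored fodder.

1. Run bulk collagen on the mandibles in house, if the museum allows, along with the gazelle and some millet. Gazelle give a rough guide to wild forage, and the grains can be pooled if necessary. Keep a few for dating.
2. Choose lightly worn second or third molars from five animals, ideally all the same tooth type. Take three with high collagen δ13C, one intermediate and one low.
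3. Drill 12 to 15 bands down each crown, about 2 to 3 mm apart, collecting 5 to 10 mg each. At perhaps €25 to €40 a sample, that is roughly €1,500 to €3,000, but get quotes.
4. Ask to sample dentine from the same teeth, since you can measure its δ13C and δ15N yourselves. It won't align exactly with the enamel, which mineralises over months.
5. Put the remainder into phytoliths and dung spherulites from two or three pen samples and an outside control. Millet husk phytoliths in dung would supply the crop identification that isotopes can't.

Before reading δ15N as manuring, subtract what wild forage predicts: the C4 minus C3 plant offset times the difference in C4 fraction. Your cattle span about a third in C4 fraction, so a trial offset of 1 to 5‰ explains roughly 0.3 to 1.7‰ of their δ15N trend. The offset can be absent or reversed, so try zero too, and check it against the gazelle and local unmanured plants.

Winter grazing on wild C4 shrubs can also produce a winter peak, so the strongest case is seasonal enamel evidence together with millet in the dung. Keep one block intact for micromorphology in case the pen itself is disputed.

If the teeth prove too worn, shift the money to the sediments, adding miliacin analysis as a marker for broomcorn millet. I'd skip calculus and amino acid isotopes, which are less likely to settle this on your budget. Book the laboratory and start export permits now, as they are the likeliest threat to your eight months.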